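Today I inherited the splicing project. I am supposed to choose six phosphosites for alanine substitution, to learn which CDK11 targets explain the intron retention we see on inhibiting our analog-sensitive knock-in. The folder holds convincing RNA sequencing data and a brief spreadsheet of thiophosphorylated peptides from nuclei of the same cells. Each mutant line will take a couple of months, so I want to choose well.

I can only pick the right sites if they reached the spreadsheet. The splicing defect tells me inhibition works, but not whether this much kinase labels enough protein in isolated nuclei. I might be ranking a small fraction of the targets.

First I'll look for SF3B1, a known substrate, and run a thiophosphate ester blot on labeled nuclei alkylated with p-nitrobenzyl mesylate. If known targets appear and specific signal is strong, I can proceed.

Otherwise, mutagenesis waits while I put additional tagged CDK11-AS into the knock-in. I need an immunoblot showing more kinase, a pulldown showing bound cyclin L, and visibly stronger labeling. That could multiply my candidates, though I'm extrapolating from sparse CDK12 evidence.

I'll remap in duplicate, take the sites both runs share, and strike anything seen in wild-type nuclei with analog or overexpressing nuclei with plain ATP. Since high expression may create false targets, my six should also fall with inhibitor at normal kinase levels and be phosphorylated by purified CDK11. Anything undetected stays an open possibility.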